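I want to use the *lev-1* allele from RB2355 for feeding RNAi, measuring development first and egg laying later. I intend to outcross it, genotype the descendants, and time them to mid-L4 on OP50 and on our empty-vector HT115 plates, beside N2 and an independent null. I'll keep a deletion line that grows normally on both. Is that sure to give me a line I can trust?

For growth, yes, provided my HT115 is pure. RB2355's severe delay there needs no RNAi and comes from its mutated copper importer, *chca-1*, rather than *lev-1*. OP50 nearly hides the defect, and even 1% mixed in lessens it, so carryover could make me keep the wrong line. I'll therefore start from bleached eggs.

Passing clears only growth, so egg laying still needs its own comparison with the independent null. I'll proceed with a deletion line that matches N2 on pure HT115 and include that null in the later assays.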